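An antibody pulls down fragments of chromatin, and their DNA is counted to locate a protein. Some sites in this method, ChIP-seq, give peaks without extra protein, because they supply more DNA to begin with, probably through easier fragmentation and recovery.

Proteasomes cut peptides and sometimes splice the pieces. Short substrates give a higher spliced share of products than long ones, probably because end fragments feed splicing, and so exaggerate splicing in whole proteins. The mechanisms differ, but in both cases a bystander trait raises the score.

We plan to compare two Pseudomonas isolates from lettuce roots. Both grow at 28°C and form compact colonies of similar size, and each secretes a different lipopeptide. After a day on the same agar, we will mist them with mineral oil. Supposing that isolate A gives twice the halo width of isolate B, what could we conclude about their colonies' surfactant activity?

Two different compounds are being judged by the ground they cover, so the more mobile one has an advantage whatever its activity.

| Reading | Taken to show | Also raised by |
|---|---|---|
| DNA peak | Bound protein | Easy recovery |
| Spliced share | Splicing in proteins | Short substrates |
| Wide halo | Colony activity | Mobile surfactant |

We could conclude that A's surfactant reaches farther, but calling B weaker might be wrong. Among staphylococci, a strain with a smaller halo can yield the most active extract, apparently because poorly soluble phenol-soluble modulins remain by the colony. Whether these lipopeptides behave similarly needs checking.

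Pair the halos with drop spreading, using three independent cultures. Scrape unsprayed colonies into 500 µL of sterile water each, vortex for 10 seconds, and measure 20 µL drops after one minute on Parafilm, with water and 1% SDS controls. If A leads again, a single ranking is supported. If B's drops are wider, retest, and report reach and recoverable activity separately.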